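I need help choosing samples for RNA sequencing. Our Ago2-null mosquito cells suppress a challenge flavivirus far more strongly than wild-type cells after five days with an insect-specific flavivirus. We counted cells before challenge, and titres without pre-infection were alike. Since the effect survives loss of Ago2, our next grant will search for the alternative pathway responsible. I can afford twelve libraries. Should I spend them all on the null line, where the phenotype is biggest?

The usual choice is to sequence the strongest phenotype, but here that could buy twelve profiles of dying cells. Losing Ago2 can make a benign infection cytopathic, which lowers challenge titres whether or not normal exclusion survives. Your alternative pathway is therefore unproven. Counts before challenge miss later deterioration, and controls without pre-infection cannot show harm from the first virus.

Before ordering libraries, follow both lines with that virus alone until your usual harvest day. Examine the monolayers and measure MTT signal, expressing it as 100 × infected / mock for each line. Set this beside log10(challenge-only titre / pre-infected titre).

If greater suppression comes with poorer viability, use all twelve libraries on wild-type cells, with infected and mock triplicates at challenge time and harvest time. Describe Ago2's role as open in the grant. You can propose probing RNA interference in competent cells, using first viruses with and without sequence shared with the challenger.

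If viability proves comparable, an Ago2-independent mechanism is a reasonable premise. Then sequence infected and mock triplicates of both lines.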